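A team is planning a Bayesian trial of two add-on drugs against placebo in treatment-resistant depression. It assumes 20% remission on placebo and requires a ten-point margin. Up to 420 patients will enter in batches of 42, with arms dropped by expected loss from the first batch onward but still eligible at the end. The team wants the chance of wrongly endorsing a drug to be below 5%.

Is simulating 420 patients in a single stage enough?

No. In a simulated design with these rates and this margin, dropping raises familywise type I error although the total and final rule are unchanged.

What should the team simulate?

It should run at least 5,000 trials with 20% remission everywhere and dropping enabled, counting those that endorse either drug.

How should it choose the first look?

It should start at 42 patients and add 42 at a time, keeping 420 overall, then adopt the first size with error below 5% and confirm power.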